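A cell can make a molecule perfectly and still fail to deliver it. Take a fluorescent protein that belongs in the membranes inside a chloroplast. Leave the isolated leaf cells in darkness and it may sit in the chloroplast's fluid instead, probably for want of the proton gradient that light builds. You would record a waiting room as its home. Now try an animal cell.

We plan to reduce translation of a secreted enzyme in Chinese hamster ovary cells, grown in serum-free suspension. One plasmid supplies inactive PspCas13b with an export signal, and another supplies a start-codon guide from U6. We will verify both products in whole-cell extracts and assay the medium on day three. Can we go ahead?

Notice that those extracts erase all geography. A component can be plentiful in the tube yet scarce where it acts, and then we underrate it. Our counterpart to the leaf protein is the guide. In human cells, U6 guides mostly remain in the nucleus, whatever export signal Cas13 carries. I would suspect the same in hamster cells, where unchanged secretion could make us discard a sound spacer.

Light is no help this time, because we must alter the cargo. Before running, build a second version with the human U1 promoter, adenosine at +1, the guide, the native downstream region and the 3′ box. Leave out stem-loop 4 and the Sm site, which sends RNA back into the nucleus. Compare both versions against their own non-targeting controls, and do RNA FISH with Cas13 present. If the design transfers, U1 should give more cytoplasmic guide and less secreted enzyme.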